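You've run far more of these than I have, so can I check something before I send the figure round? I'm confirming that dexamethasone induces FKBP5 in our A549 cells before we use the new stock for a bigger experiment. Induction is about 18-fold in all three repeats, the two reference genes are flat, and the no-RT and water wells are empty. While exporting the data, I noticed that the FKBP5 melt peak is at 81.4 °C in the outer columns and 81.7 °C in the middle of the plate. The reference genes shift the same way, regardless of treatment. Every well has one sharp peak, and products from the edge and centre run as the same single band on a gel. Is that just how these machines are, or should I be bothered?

That's just how these machines are, and I'd send the figure round. A 0.3 °C difference between the edge and centre is within the normal temperature variation across a qPCR block.

The shift follows well position, affects the reference genes equally and ignores treatment, which is exactly what a small thermal gradient looks like. Single sharp peaks, matching bands and empty controls give you no reason to suspect a second product. Your fold change comes from the Cq values, which are collected before the melt, and a reproducible 18-fold induction is a convincing FKBP5 response in A549 cells.

There's no need to rerun anything or qualify the figure. Your new dexamethasone stock is active, so go ahead with the bigger experiment.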